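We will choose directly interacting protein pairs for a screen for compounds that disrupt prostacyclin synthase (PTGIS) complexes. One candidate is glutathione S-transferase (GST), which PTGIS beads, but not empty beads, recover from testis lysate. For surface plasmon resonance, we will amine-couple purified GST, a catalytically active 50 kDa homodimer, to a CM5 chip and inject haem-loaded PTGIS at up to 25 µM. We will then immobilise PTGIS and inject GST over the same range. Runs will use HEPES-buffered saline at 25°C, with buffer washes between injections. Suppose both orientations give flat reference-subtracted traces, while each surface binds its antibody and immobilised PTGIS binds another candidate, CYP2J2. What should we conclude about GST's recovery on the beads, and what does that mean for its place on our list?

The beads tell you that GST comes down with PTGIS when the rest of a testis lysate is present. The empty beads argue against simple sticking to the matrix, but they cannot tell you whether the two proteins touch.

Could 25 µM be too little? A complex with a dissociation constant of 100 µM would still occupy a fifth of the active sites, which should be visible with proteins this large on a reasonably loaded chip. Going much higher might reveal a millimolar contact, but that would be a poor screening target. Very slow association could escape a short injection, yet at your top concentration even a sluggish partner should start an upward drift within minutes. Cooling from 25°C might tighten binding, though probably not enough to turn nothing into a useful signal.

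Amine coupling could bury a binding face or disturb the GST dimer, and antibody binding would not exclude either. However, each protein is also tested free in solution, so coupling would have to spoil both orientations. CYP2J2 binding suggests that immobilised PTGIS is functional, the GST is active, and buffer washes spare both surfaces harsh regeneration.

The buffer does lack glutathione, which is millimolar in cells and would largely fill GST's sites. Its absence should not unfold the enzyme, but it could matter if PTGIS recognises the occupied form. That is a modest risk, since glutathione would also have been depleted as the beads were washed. But is GST itself in the same form in both experiments? Your purified enzyme is a dimer whether it is coupled or injected, so the face between its subunits stays covered in both orientations. A lysate may contain some free subunits, which beads could collect over a long incubation. If PTGIS needs that covered face, you would get specific recovery, flat traces and perfectly good controls. Raising the GST concentration would help little, since that favours assembly.

These facts cannot tell you whether that explanation or a bridging protein is correct, but it is cheap to test. Couple GST lightly, so that most dimers are tethered through one subunit. Pulse with 10 mM glycine for 30 to 60 seconds, stepping from pH 3 towards pH 2 as needed, then restore running buffer and repeat the PTGIS series. Confirm that the immobilised signal has roughly halved, and check that an unrelated protein does not stick to the treated surface.

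I would conclude only that dimeric GST does not bind appreciably, and I am confident of that much. Its recovery could still be direct, so keep it on the list pending the monomer test, and drop it if a verified monomer surface is also negative.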